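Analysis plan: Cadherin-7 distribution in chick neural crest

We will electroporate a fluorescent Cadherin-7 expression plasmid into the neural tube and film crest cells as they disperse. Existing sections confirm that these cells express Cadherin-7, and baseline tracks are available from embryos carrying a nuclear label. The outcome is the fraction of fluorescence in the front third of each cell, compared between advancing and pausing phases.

The customary precaution is to disable adhesion while preserving the tail for targeting, but this mimics a dominant negative and could eliminate the advancing phases we need. We will therefore remove EC2–EC4 and also substitute mCherry for the tail, sparing its first few charged residues. Such a reporter should follow resident cadherin through lateral association without competing for catenins.

Because the design comes from zebrafish neurons, analysis will proceed only if strongly labeled crest cells migrate like controls and the reporter colocalizes and co-immunoprecipitates with separately tagged full-length Cadherin-7.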